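A neutral salt can come off a fluoride-trapping cartridge basic, I read today, probably by displacing ions held there. So choosing that gentler salt barely stops amino acid esters from losing their handedness during hot radiolabelling. Bulkier protecting groups on the precursor work much better.

I also read that RNA sequencing preparations can turn their own primer into false RNA ends, possibly because the enzyme copies it and changes templates. A bulky group on the primer suppresses this. Both procedures manufacture misleading forms, and both improve when a starting material is redesigned.

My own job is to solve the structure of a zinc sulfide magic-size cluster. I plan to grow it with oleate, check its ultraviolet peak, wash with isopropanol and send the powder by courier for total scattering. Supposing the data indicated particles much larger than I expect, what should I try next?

I'd be tempted to shorten the synthesis, but the material is handled further after I last see its spectrum. Such handling can generate forms that get blamed on an earlier stage. My cluster would be the vulnerable ester, the washes would be the labelling, and large particles would be the false product. I might discard a good synthesis.

Oleate-capped CdS clusters can partly become quantum dots during purification, though other labs' results are mixed. For ZnS I can only suspect it. The cause is unknown, so my reading gives me no reason to pick a bulkier ligand. Phenylacetate simply happens to preserve the CdS clusters.

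I'll make a batch with phenylacetate from the start and compare it with oleate, taking spectra before washing, after each wash and after drying. New longer-wavelength absorption would implicate the workup. Since temperature alone switches CdS isomers even in powder, I'll also control it through drying, shipping and measurement, and take a last spectrum after scattering.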